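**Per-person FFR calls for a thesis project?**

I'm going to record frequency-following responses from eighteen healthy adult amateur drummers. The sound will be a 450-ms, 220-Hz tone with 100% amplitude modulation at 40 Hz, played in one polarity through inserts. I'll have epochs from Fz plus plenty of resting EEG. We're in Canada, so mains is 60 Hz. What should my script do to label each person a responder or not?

**Best answer**

Have it accept a verified peak at either 220 or 260 Hz. Your sound contains the carrier plus sidebands 40 Hz above and below, and locking to any of those is an FFR. With this stimulus, a healthy adult occasionally passes at 260 Hz but not at 220 Hz, so the obvious carrier-only script would mislabel them. There isn't much evidence yet, and nobody knows whether the pattern reflects stronger sideband encoding or the detection test. Don't switch to 260 Hz alone, because it passes less often.

1. Set the targets before opening the data. Leave out the 180-Hz sideband, which sits on your third mains harmonic. Handle the 40-Hz envelope response in its own analysis.
2. Average the waveforms first, then compute the spectrum. About 1,140 accepted trials is workable for your tone and electrode. If you ever alternate polarity, subtract the two averages, as summing removes the carrier and sidebands.
3. Subtract the resting power spectrum and use a permutation test to compare each bin with the mean of the rest. Look for a significant peak within ±2 Hz of each target, using identical settings for all drummers.
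4. Feed separate, matched silent epochs through the full either-frequency rule. Noise now gets two tries, so make the rule stricter if it fires above your intended false-positive rate.
5. Do a run with the insert's tube clamped. Electrical pickup includes the sidebands, so a peak that is still there can't count as neural.

Save the result at each frequency, which also lets you see whether sideband-only cases occur on your rig. When neither passes, inspect noise and trial count, then output "not detected," which is no diagnosis of impairment. When either clears the checks, output "responder" with the frequency, and don't flag a 260-only drummer as abnormal.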